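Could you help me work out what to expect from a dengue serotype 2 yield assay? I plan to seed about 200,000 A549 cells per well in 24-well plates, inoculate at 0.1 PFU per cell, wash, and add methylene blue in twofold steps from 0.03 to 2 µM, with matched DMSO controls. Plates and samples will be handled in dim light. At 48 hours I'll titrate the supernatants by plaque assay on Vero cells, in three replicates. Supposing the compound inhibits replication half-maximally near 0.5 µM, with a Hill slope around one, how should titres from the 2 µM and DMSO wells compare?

Methylene blue has two other activities that could lower your titres. It is a photosensitizer, so illuminated dye can inactivate enveloped virions in the wells or harvested supernatants. That could cost logs of infectivity under strong light, but your dim handling should keep it small. Dye carried into the plaque assay also matters little, because countable wells will probably be diluted a hundredfold or more, leaving 20 nM or less. Spiking a known amount of virus into 2 µM dye and handling it identically would confirm both points.

The dye also undergoes redox cycling in cells and can impair their growth or survival. To mimic the expected effect, it would have to remove most of the culture's capacity to make virus. At 2 µM for 48 hours with little light, modest metabolic or growth effects are more likely than that. A parallel cell count would check this better than a tetrazolium or resazurin assay, with which the dye can interfere. Your matched controls already cover the DMSO.

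With half-maximal inhibition at 0.5 µM and a Hill slope of one, the fraction remaining at 2 µM is 1/(1 + 2/0.5), or 0.2. Taking that potency to describe the 48-hour yield, expect titres around 20% of the DMSO value, which is fivefold or 0.7 log lower. For example, a control titre of 1,000,000 PFU/ml would fall to roughly 200,000. Your top dose should give clear but partial inhibition, without reaching the bottom of the curve.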